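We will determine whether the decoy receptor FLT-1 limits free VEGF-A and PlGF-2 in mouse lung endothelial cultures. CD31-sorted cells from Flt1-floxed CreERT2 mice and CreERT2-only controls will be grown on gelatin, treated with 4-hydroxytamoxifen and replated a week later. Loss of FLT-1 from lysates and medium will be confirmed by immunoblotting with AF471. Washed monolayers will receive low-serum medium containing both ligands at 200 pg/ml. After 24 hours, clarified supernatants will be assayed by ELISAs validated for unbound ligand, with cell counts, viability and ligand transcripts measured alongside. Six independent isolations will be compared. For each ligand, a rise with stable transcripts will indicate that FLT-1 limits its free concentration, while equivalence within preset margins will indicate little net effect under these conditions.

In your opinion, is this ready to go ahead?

The main difficulty in studying a decoy receptor is separating ligand sequestration from assay interference. Soluble FLT-1 can mask VEGF-A or PlGF in an ordinary immunoassay, leaving it unclear what was measured. Here, the ELISAs are validated for unbound ligand, which is exactly the quantity in question. AF471 could disturb ligand binding if added to cultures or used for capture, but it is confined to immunoblotting and never contacts the ELISA samples.

Residual receptor could produce a false negative, particularly because soluble FLT-1 adheres to heparan sulfate in the matrix. A week of turnover, replating and washing should remove most of it, and both lysates and medium will be checked. Treating CreERT2-only cells with 4-hydroxytamoxifen accounts for drug and recombinase toxicity.

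The added ligands might also overwhelm the receptor. However, 200 pg/ml is roughly 4 to 5 picomolar for each dimer, a small amount relative to plausible endothelial FLT-1 output over a day. Saturation or strong competition between the ligands is therefore unlikely, and the starting concentration is within the range of typical ELISAs. Endogenous secretion, especially of PlGF, could contribute, but transcripts, cell counts and viability would expose the most likely production differences.

The two ligands need not behave alike. VEGF-A also binds VEGFR2, whose uptake of ligand could offset the loss of FLT-1, while PlGF-2 can bind neuropilin and heparan sulfate. An unchanged concentration would consequently not prove that FLT-1 fails to bind or clear a ligand. The proposed interpretation avoids that mistake by treating each ligand separately, requiring equivalence within preset margins, and claiming only little net effect under these conditions. Nor does it attribute a rise specifically to the soluble or membrane form.

The study is ready to go ahead as planned. The risk of a misleading result appears low, and confidence is fairly high because the measurements and controls match the limited conclusions being drawn.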